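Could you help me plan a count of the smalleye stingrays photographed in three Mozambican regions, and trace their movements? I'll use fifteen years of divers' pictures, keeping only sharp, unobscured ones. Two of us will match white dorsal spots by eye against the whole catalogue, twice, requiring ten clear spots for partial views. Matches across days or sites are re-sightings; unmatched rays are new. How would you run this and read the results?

Run it as planned, matching independently, settling disagreements together and logging each ray's dates and sites. The catalogue total is the number of individuals photographed, with rays shared between regions counted once overall. Matches within a region show return visits or residency, while matches between regions give minimum distances travelled and maximum journey times.

Could the spots change enough over fifteen years to make an old ray look new? Most of the pattern would have to become unrecognisable, and spot arrangements in large rays generally persist, spreading with growth while keeping their relative positions. A scar or faded spot leaves plenty to match, so with sharp pictures and your ten-spot minimum, the identities should be dependable.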